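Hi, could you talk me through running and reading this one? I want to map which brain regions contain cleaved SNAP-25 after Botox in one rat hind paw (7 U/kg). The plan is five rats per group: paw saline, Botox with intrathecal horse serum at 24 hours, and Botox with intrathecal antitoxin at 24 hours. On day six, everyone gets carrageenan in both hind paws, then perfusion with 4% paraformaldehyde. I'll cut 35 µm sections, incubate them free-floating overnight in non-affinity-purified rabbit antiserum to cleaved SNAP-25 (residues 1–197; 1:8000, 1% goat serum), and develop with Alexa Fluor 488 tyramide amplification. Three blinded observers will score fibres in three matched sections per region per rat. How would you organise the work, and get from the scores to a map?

Let's start with what could fake a fibre. Crude antiserum may bind intact SNAP-25 or unrelated proteins, and tyramide amplifies that too. But dilution to 1:8000 helps, and our saline rats share the carrageenan and processing, so background should show there, region by region. Endogenous peroxidase is the other worry, which good perfusion and a peroxide quench should handle.

At the bench, we choose atlas levels beforehand, mark the injected side, and put all three groups in every staining batch. We use an HRP-conjugated anti-rabbit secondary and fix the tyramide time and imaging settings. Each batch includes no-primary sections and lumbar cord from Botox rats as a positive control.

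For the map, we score each side from 0 to 3 against reference images, take the observers' median per section, then the median of three sections, giving one value per rat, region and side. We call a region positive when Botox plus horse serum consistently exceeds saline, say in four of five rats, and shade atlas plates by median score. An antitoxin map goes alongside: reduced staining suggests toxin passed through an extracellular step after 24 hours, while persistence is compatible with earlier arrival, transport within neurons or limited antitoxin access. Blank regions mean "not detected in these sections".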